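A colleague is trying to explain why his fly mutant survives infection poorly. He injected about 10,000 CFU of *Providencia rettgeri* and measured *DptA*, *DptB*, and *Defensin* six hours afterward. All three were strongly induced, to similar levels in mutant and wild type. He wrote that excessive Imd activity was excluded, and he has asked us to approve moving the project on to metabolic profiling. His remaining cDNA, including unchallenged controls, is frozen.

All three transcripts have blind spots six hours after this heavy inoculum. Diptericins can register no difference at all when a negative regulator is missing. *Defensin* depends solely on Imd with *Listeria*, but *P. rettgeri* drives it through Toll as well. It can then reveal loss of an upstream inhibitor like Pirk while missing loss of Pickle, which represses Relish-only transcription. Their agreement therefore does not justify redirecting the project.

He should first assay the frozen cDNA for *Attacin D*, which can reveal either defect in this infection. He should normalize to his reference gene, compute 2^(−ΔΔCt) against infected wild type, and inspect the unchallenged controls. Higher *AttD* with unchanged *Defensin* would suggest selective repression of Relish-only transcription. That would merit a rescue experiment, although it would not itself explain the deaths.

This pattern has not held uniformly across laboratories, so he should also verify that infected *pirk* mutants show extra *AttD* in his hands. If they do and his mutant does not, turning to metabolism becomes easier to defend.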